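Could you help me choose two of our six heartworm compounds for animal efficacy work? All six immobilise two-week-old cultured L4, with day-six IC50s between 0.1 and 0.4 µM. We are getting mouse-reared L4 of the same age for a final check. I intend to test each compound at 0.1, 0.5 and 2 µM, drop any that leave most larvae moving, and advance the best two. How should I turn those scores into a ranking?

Bracketing the cultured IC50 is the usual way to confirm a hit, but here it could eliminate all six. Cultured L4 are motile yet stunted, and host-reared larvae can be far less sensitive, by roughly two orders of magnitude for moxidectin. You cannot rank six flat lines.

First, extend each series to 300–1,000 times its cultured IC50, as far as it stays dissolved in complete medium. For a 0.2 µM compound, try 0.2, 2, 10, 30, 100 and 200 µM, with vehicle matched to the highest solvent level. Run cultured larvae alongside and compare length and moulting.

Fit day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), where C is nominal concentration. Rank on the host-reared values. Record curves that never reach 50% as above the highest usable dose, and those lacking a plateau as approximate.

Few drugs have been compared this way, so measure each compound's shift. Weigh exposure and tolerability too, because a high paralysis IC50 does not itself predict failure in animals.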